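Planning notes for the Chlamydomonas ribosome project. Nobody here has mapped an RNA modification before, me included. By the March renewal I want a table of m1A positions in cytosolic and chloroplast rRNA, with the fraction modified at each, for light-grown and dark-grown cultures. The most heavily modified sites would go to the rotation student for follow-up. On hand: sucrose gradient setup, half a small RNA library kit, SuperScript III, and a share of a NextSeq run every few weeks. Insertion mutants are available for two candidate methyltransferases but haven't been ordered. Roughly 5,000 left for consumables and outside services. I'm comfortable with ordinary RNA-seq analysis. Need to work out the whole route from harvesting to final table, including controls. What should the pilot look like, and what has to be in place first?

Sequencing will give the positions, but fractions and ranking need LC-MS. Reverse transcriptase can read m1A as a normal A at a rate that varies by site, so a weaker signal needn't mean less methylation, and even matching synthetic standards may not calibrate native rRNA.

I'll pilot mismatch sequencing on total RNA, skipping the gradients because rRNA already dominates. First I need a strain that grows in darkness on acetate, matching rRNA references, Induro or TGIRT (SuperScript III often stops at m1A), commercial AlkB and a quote for nucleoside LC-MS with an isotope-labelled standard. I'll order both mutants and their parent now, since verification takes weeks.

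The pilot is six libraries: two light-grown TAP cultures, each with and without AlkB, unmodified rRNA transcripts, and yeast RNA for its known 25S sites. I'll harvest at mid-log, extract with TRIzol, save intact aliquots, fragment briefly and repair the ends, avoiding hot alkali, which converts m1A to m6A. I need to check that the kit tolerates the new enzyme. Two million reads each is plenty.

Calls need roughly 500 reads, 5% mismatch, at least a halving with AlkB and a clean unmodified control. If the yeast sites pass, I'll run three cultures per condition, all in TAP, harvesting the dark ones under dim green light. If the libraries fail, SuperScript III primer extension can test conserved sites.

Digestion pools sites, so I'll isolate a fragment around each, including weak ones, from the saved aliquots, trying one during the pilot. Fraction modified is m1A/A times the fragment's adenosine count, with roughly 10% error. Unmeasured sites stay unranked, as lower bounds. I'll budget 1,500 for the pilot, 1,500 for the comparison and 2,000 for mutants and quantification, expect only a few sites, and finish sequencing by January so the student gets validated ones.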